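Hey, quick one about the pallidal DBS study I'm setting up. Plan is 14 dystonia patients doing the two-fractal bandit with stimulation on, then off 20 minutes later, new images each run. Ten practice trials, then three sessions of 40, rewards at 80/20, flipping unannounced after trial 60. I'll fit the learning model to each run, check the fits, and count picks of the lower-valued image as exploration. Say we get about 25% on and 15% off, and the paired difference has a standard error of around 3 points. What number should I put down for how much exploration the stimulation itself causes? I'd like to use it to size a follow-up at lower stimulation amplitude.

Imagine the follow-up finds nothing, even though every model fit here looked good. The step those fits can't check is the ordering: every on run is the patient's first, and every off run is their second. By then they have learned that one image pays much better, that occasional losses are best ignored, and that the rewards may flip. New images reset the image values but leave that knowledge intact, and ten practice trials won't provide it beforehand. Experienced players plausibly sample the poorer image less, which your model would faithfully score as less exploration.

Your gap is only 12 choices out of 120. Practice could plausibly account for several of those, or all of them, although fatigue or anticipating the reversal could push the other way. The 3-point standard error is no protection, because a shift shared by all patients goes straight into the mean. Nor will trends across sessions separate the two, since learning within a run differs from restarting with knowledge of the task.

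Also, pallidal stimulation's effects in dystonia can take hours or longer to fade, so 20 minutes captures only acute withdrawal. That could understate the full effect, but you can't assume it offsets practice.

So this design gives you no number for what stimulation itself causes. You can report a 10-point difference between on-first and off-second runs, with a 95% interval of about 3.5 to 16.5, but the stimulation share could be zero, all of it or more. Since you're still setting up, randomise seven patients to each order, use the same wait after each setting, and fit both stimulation and run number. Size the follow-up from that estimate, allowing for a smaller effect at lower amplitude. If you need a figure now, use the smallest effect worth detecting. Your implied paired standard deviation of about 11 points means that detecting 5 points at 80% power would take roughly 40 patients.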